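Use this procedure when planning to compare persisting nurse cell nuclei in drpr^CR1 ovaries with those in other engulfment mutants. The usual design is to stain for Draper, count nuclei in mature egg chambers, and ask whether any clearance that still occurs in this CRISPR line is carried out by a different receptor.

A quick conclusion would treat blank staining as complete loss of Draper. CR1 keeps short isoforms in adult heads, where drpr^Δ5 also gives matching bands. Whether these aid clearance is unresolved.

1. Blot ovaries beside wild type, because head results may not carry over.
2. Count nuclei in wild type, CR1 homozygotes and CR1 over a draper deficiency, because worsening at half the dose suggests residual activity.
3. If counts rise, delete the coding region and verify protein loss. Score that null before testing another receptor, since it shows what clearance continues without Draper.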